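# Use a reduced medium to compare neonatal and adult pituitary organoid formation

Anterior pituitary cells from seven-day-old mice form fewer primary organoids in complete adult pituitary organoid medium than in a reduced medium, while adult yield does not detectably change. Using only complete medium can therefore obscure a neonatal advantage that reaches roughly fortyfold in reduced medium. Grow both ages in both media.

1. Prepare reduced medium from your supplemented serum-free base with 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Omitting any one of these from complete medium largely abolishes neonatal organoid formation.
2. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
3. Split at least three independent preparations per age between the media. Match seeding conditions and count on the same day, before passaging. One workable setup, not shown to be better than others, is to seed 10,000 cells per 30 µl drop of 70% Matrigel, add 10 µM Y-27632 at seeding, and count organoids at least 100 µm across.
4. Measure the SOX2-positive stem cell fraction of each starting suspension. Report organoids per cell seeded and per SOX2-positive cell seeded. Stem cells are three to four times more frequent in neonates, so expect about a tenfold advantage per stem cell in reduced medium.
5. Make reduced medium the main comparison, but report both. The recipe is optimized for neonatal cells, and whether another medium would raise adult yield and narrow the gap is not established.

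Neonatal stem cells express more Fgf10, Igf1 and noggin mRNA than adult stem cells, so the supplements may oversupply factors they already make. Alternatively, nicotinamide, A83-01 or the total additive load may inhibit them directly. Neither explanation is established, but the advice holds either way.

The effect is known for primary cultures from day-seven versus adult C57BL/6 mice. It is not established for other ages, species, tissues or doses. For long-term neonatal expansion, add 20 ng/ml IL-6; wild-type primary formation does not need it.

In another system, run step 3 as a pilot, judging changes against the scatter between preparations. It shows whether reduced medium helps, but not why. If yield rises in either group and falls in neither, use reduced medium for the main comparison. If either group loses yield, omit factors one at a time from complete medium and retest before trusting the ratio. If nothing clearly changes, report both media without ruling out inhibition, which scatter or offsetting effects could mask.

Keep complete medium if you count primary organoids only from healthy adult mouse pituitary, or need just a few neonatal organoids. When neonatal yield is limiting or is your readout, use reduced medium.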